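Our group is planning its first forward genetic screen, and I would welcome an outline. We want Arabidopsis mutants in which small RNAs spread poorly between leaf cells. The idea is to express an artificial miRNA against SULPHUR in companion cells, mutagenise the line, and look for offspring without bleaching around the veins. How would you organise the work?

Put the miRNA under the epidermal ATML1 promoter before you mutagenise anything. With the companion-cell promoter SUC2, genuine movement mutants such as *pmr5* and *pmr6* still bleach clearly around their veins, only less widely, and a search for unbleached plants could overlook them.

Choose a single-locus line whose miRNA abundance resembles that of an established SUC2 reporter. Its blades will bleach throughout as the miRNA reaches the mesophyll. In the M2, pick seedlings that recover some green, and compare the chlorotic share of their rosette area with the parent's.

Don't reject a plant just for having less miRNA. With SUC2, the movement mutant *hasty* has both lower abundance and a much lower ratio between receiving and producing tissues. For your line, calculate mesophyll level divided by epidermal level, and treat a value below the parent's as support for impaired movement.

Then verify normal AGO1 loading. Confirm reduced arrival by immunoprecipitating mesophyll-expressed P19 and normalising the captured artificial miRNA to miR159. Map the candidates that pass.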